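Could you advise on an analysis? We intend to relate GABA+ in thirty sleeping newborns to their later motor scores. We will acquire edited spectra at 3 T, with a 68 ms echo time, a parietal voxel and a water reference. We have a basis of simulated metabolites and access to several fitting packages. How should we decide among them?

Start from the fact that part of your signal has no entry in the model. Such leftovers tend to be absorbed by whichever parameters can move, without spoiling the match. Geochemists meet this when modelling microbes in labelled water: supposedly constant isotope preferences change with the label, probably to compensate for oxygen exchange that the equations miss.

Your leftovers are macromolecules beneath GABA and, if newborns resemble adults, a separate feature at 3.2 ppm. In adults, GABA can apparently broaden across both, probably reading high and reflecting individual differences less well. That remains a suspicion in infants, but it could cost you the motor association.

Decide by looking at the fitted GABA itself, and don't rank packages by residual. Display each one's components, baseline and residual against your mean spectrum. Try adding a 3.0 ppm macromolecule Gaussian, using the adult settings of two protons and 14 Hz, and report the combined amount. Choose a fit with a stiff baseline and no spread over 3.2 ppm, accepting any peak that this leaves unfitted.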